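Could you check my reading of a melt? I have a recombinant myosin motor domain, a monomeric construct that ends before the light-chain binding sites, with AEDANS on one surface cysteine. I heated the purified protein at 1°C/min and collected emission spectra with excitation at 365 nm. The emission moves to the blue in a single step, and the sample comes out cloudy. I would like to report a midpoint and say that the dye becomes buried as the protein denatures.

Your reading is sound. A blue step needs more care when the dye sits on a subunit that can leave a complex. An AEDANS-labelled essential light chain, for example, can emit further to the blue when free than when bound, so its release can resemble burial. Your construct is a single chain with no partner to leave, so you can proceed as usual.

Calculate L = I450/I535 at each temperature and normalize it from 0 to 1 between the baselines before and after the step. Fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to obtain the midpoint T0.5 and the width d. Cool the sample and record another spectrum to see whether the change reverses. The cloudiness suggests that it will not, so call the midpoint apparent and give the heating rate beside it.

You can write that the dye enters a less polar environment, consistent with burial in denatured or aggregated protein. Keep both possibilities in that sentence, since the shift alone does not distinguish them.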